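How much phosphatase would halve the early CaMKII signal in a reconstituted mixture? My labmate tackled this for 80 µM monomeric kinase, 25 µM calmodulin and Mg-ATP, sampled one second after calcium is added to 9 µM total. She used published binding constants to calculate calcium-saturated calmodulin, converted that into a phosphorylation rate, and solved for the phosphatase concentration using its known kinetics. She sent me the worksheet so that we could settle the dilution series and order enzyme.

The phosphatase calculation needs a sound phosphorylation time course, and hers could be roughly a hundredfold too high. Her worksheet assumes calmodulin equilibrates immediately. With little calcium and only a second available, its rapidly emptying N-lobe and slowly filling C-lobe should seldom be occupied together. She also omits kinase binding by partly loaded calmodulin, but that severalfold underestimate cannot rescue the result.

She should rebuild the input with rate equations for all nine lobe occupancies, on and off the kinase, conserving calcium and balancing each binding cycle. Paired subunits should react at around 1 per second when fully loaded, and at 5 to 10% of that with one lobe loaded. She can then add dephosphorylation and scan phosphatase concentration until the one-second output halves.

Simply dividing her dose by a hundred would be unsafe, because the answer depends on when product appears and whether it saturates the phosphatase. The bias itself is known only from modeling, so she should measure a phosphatase-free reaction before ordering, which will also show whether the signal is detectable.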